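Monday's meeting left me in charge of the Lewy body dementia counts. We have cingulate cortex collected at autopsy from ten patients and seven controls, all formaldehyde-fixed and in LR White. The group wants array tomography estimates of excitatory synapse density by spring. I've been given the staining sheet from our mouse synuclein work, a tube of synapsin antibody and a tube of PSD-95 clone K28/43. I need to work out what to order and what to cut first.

The tempting move is to follow the mouse sheet and turn up the exposure. But in autopsy cortex K28/43 can leave little except nonspecific specks, which I would count as missing synapses. Its siblings still label synapses, so the protein remains. An altered or masked epitope is only a guess, and good blots wouldn't tell me what works in resin.

First, and most important, I'll order K28/77, plus K28/74 and K28/37. They also label mouse and surgical tissue, so one clone can cover every cohort. I'll check that no blocks saw osmium, since that would point me toward K28/38, K28/74, K28/86 or K28/91.

If my first choices disappoint, I'll request more siblings, archived ones included, before touching the protocol. Lighter fixation could hurt other targets, and stripping resin harms ultrastructure.

Only if I end up with dozens will I prescreen on cells. That means transfecting about half a COS-1 culture with PSD-95 and a marker, waiting three days, then pelleting, fixing and embedding it like the cortex. I'd stain 400 nm sections in 96-well plates, score selective labeling of marked cells from 0 to 4, and keep anything scoring 2 or better. I should expect a little over half of those to work on brain, and to miss a few good clones.

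Cells can't mimic postmortem change, so the deciding test is titration on serial 70 nm sections from several of our donors. I'll co-label with synapsin and an independent PSD-95 antibody and exclude lipofuscin. Real puncta should usually cross two or more sections, border synapsin, and avoid nuclei and inhibitory synapses.

Using the reference marker to define synapses, I'll rank on synapses detected per volume and on synapses detected divided by all the candidate's puncta. Any patient deficit gets repeated with a second clone.

The autopsy guidance is only qualitative and thinly supported, so I can't apply a correction factor or claim surgical-level detection.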